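Can a method create the absence that it reports? A cross-linked protein complex may be whole in solution yet appear only in pieces on a native gel, possibly because chemical modification weakens a contact that electrophoresis then breaks.

Likewise, microscopy of purified antibody fragments bound to influenza protein can overlook real binding sites, possibly because weakly attached fragments are shed beforehand. In both, processing seems to eliminate the fragile form.

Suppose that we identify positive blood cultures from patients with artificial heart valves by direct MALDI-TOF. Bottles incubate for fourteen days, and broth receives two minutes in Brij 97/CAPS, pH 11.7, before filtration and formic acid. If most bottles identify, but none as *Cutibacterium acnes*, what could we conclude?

Only survivors of a separation are being counted, so susceptible members may seem absent.

| Role | Complex | Antibodies | Culture |
|---|---|---|---|
| Stress | Modification, gel | Purification | Buffer, filter |
| Missed | Whole assembly | Weak binders | Susceptible species |

We couldn't exclude *C. acnes*, which might be hiding among the unidentified bottles.

Despite its thick wall, it can fail completely with this preparation, and *Neisseria meningitidis* often fails too. Both are reportedly lysed and then lost through filtration. Evidence across laboratories is inconsistent, so check every target species in seeded blood bottles alongside *Escherichia coli*, without relying on wall type. Subculture untreated broth anaerobically and identify the colonies before calling *C. acnes* absent.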